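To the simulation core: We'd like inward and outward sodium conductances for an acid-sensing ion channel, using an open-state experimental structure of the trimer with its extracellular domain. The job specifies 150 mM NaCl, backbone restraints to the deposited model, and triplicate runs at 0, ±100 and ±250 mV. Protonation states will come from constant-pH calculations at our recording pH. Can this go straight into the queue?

Protonation is normally the first query for this family, and your constant-pH calculations address it. Our attention goes instead to the reach of the restraints, which cover the access routes as well as the gate. Wherever a feeder passage is denied room to expand, the measured throughput may describe that passage alone.

Sodium reaches your gate largely through side openings near the outer membrane surface. If the model has them too tight, we would expect influx to be underestimated, and you might report rectification that the real channel lacks. Pentameric cation channels can lose severalfold in inward current this way. We can't say that yours will, but an open gate is no assurance of open entrances.

We suggest adding a preliminary stage of four 1 µs runs, with the backbone free and the field off. We would follow domain RMSDs, pore hydration and fenestration radii, and discard everything before they stabilise. Your channel may close when released. In that case we could hold only the pore while the extracellular domain moves, although that fallback is untested.

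We would then select two or more representative, still-open snapshots, restrain each to itself at 5 kcal/mol/Å², and run your voltages alongside the deposited model. If inward conductance rises as the openings widen, use the relaxed results.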